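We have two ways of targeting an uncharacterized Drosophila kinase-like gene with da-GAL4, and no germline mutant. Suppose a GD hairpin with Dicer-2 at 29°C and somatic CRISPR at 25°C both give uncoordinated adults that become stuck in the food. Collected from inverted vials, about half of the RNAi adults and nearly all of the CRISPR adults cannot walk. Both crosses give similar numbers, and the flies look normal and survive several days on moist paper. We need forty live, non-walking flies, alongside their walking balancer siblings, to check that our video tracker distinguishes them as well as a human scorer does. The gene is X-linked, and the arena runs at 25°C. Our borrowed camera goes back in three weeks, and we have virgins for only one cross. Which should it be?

What you need from this cross is forty living flies that cannot walk, in time to film them. With similar yields, that means collecting roughly eighty adults of the RNAi genotype, or a little over forty of the CRISPR genotype.

The warmer RNAi incubation boosts GAL4 activity and also speeds development, saving perhaps two days. At 25°C, however, adults should emerge in ten to twelve days, leaving over a week with the camera. Moving RNAi flies into a cooler arena might also weaken their knockdown, whereas CRISPR edits are permanent and those flies would be filmed at their rearing temperature.

Dicer-2 can increase off-target silencing, and Cas9 can be toxic or cut elsewhere. Those would matter if you were assigning a function to the gene, but a fly that cannot walk tests your tracker whatever the cause. Mosaic editing and the single X in males could make severity uneven, yet nearly all the CRISPR adults are affected, so there is little to gain by selecting one sex.

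The food doubles as a trap, and could both kill weak flies and make healthy ones look disabled. Your inverted vials and several days of survival on moist paper largely answer that. Balancer markers could reveal genotype to the human scorer, but that applies to either cross, and failure to walk is conspicuous already. Maternally deposited Cas9 could affect siblings inheriting the guides, although you would be choosing siblings that visibly walk. Carbon dioxide is the more practical nuisance, because the gas used for sorting can leave those controls temporarily immobile.

I would set up the somatic CRISPR cross now at 25°C. Collect daily from inverted vials onto moist paper so that affected flies are not lost in the food, and give both groups a day to recover from any anaesthesia, with a little sucrose available, before filming. I am confident that this is the better cross, and expect it to meet your deadline provided its yield resembles what you have seen.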